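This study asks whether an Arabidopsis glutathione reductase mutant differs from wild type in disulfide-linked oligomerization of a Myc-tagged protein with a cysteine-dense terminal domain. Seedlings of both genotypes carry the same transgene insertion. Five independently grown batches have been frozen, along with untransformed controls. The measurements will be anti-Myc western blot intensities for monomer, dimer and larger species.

**Rationale.** Non-reduced samples may all be oligomeric, and completely reduced samples monomeric, regardless of genotype. We will therefore compare genotypes under graded reduction, which should release sparsely crosslinked subunits earliest.

**Calibration.** One batch will be extracted with 100 mM N-ethylmaleimide and no reductant. Aliquots will receive SDS buffer at 0, 1, 4, 10 and 30% final β-mercaptoethanol, with equal protein concentration, exposure and heating (98°C, ten minutes). The conventional 4% will not be presumed complete. Genotypes will be loaded adjacently, and transfer will include the wells.

**Outcome.** We will calculate oligomer/(monomer + dimer + oligomer). A dose giving distinct monomer and oligomer in wild type will be fixed for the remaining four batches, with zero preferred if it qualifies. Genotype differences will be calculated within batches.

**Checks.** Because the series is unproven, we will require oligomer to decrease with dose and differences to agree in sign across informative doses. Entirely oligomeric or entirely monomeric pairs will be classed as uninformative.

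**Interpretation.** Differences under partial reduction will be reported as reductant resistance, an indirect indicator of crosslinking.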